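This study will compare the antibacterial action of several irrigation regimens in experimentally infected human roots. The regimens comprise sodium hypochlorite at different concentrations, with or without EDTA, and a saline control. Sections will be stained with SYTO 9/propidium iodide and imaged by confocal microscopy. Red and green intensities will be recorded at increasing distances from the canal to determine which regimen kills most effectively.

Red/total fluorescence will be treated as a possible overestimate of killing, because hypochlorite, particularly with EDTA, can produce a fading red gradient in dentin itself. Specimen preparation will therefore exclude hypochlorite. Since supporting evidence is largely qualitative and saline cannot reproduce the damage, each regimen's background will be measured in fully treated, uninfected roots at identical settings, depths and levels. Scoring will exclude diffuse staining and rings around tubules, and must return almost no killing in these roots. Where it fails, fluorescence will be reported as confounded and culture will decide the comparison.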